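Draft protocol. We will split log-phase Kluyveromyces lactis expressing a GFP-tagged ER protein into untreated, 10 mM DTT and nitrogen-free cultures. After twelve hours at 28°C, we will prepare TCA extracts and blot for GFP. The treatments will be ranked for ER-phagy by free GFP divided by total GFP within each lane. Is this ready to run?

Comments. Uneven loading is the familiar objection, but a ratio taken within each lane handles that.

More troubling is that the cells' own enzymes develop the signal while exposed to the treatment. Anything that changes those enzymes can pass for a change in the process under study. Gut organoids from colonized animals, for instance, can look poor at exporting dye, possibly because they activate it faster.

Here the enzymes are vacuolar proteases, which DTT can inhibit in Saccharomyces cerevisiae. If K. lactis behaves likewise, delivered reporter will remain uncut, and DTT could lose to starvation even while delivering more ER. Add these steps before running.

1. Image the reporter with a vacuole lumen marker in all three cultures at harvest.
2. Divide background-corrected vacuolar fluorescence by whole-cell fluorescence, and subtract the untreated value. Treat this as an unvalidated, pH-sensitive estimate.
3. Do not substitute autophagosome counts, since DTT sends ER directly into the vacuole in S. cerevisiae.
4. Rank by delivery and report cleavage separately, suspecting impaired proteolysis if DTT gives more delivery but less free GFP.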